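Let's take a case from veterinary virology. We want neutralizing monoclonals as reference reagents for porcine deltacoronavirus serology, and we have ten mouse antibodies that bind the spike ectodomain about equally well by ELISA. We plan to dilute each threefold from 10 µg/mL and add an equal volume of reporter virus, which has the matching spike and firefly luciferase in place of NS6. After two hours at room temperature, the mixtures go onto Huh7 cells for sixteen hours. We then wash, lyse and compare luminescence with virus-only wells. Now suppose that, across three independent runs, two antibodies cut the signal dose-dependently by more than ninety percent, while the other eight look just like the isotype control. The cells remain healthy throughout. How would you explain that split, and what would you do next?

If I imagine these two antibodies eventually failing as reference reagents despite clean controls, I have to ask what every well shared. The first thing is the reporter virus, since neither the isotype nor the virus-only wells could reveal an effect of losing NS6. But NS6 is an accessory protein, and the antibodies act on a matching spike. A change in spike density or particle infectivity might shift potency somewhat. To turn more than ninety percent inhibition into nothing, it would have to alter epitope exposure or entry drastically, and I see little reason to expect that.

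The second shared feature is Huh7, a human line. An antibody that blocks attachment to sugars might matter more in pig intestine than on these cells, and receptor differences could shift potency. That limits what I can say about the eight negatives, especially as the top concentration is 5 µg/mL after mixing, but it gives me little reason to distrust the two positives.

Could the light have fallen without infection falling? The cells are healthy, the antibody is washed away before lysis, and nine other antibodies leave the signal alone, so toxicity or luciferase inhibition is a poor explanation.

I would read the split as two real neutralizers and eight binders that don't neutralize under these conditions. ELISA detects binding anywhere on the ectodomain, including surfaces exposed by coating, whereas neutralization requires adequate occupancy of a site that matters for receptor binding or fusion on the virion. Two out of ten is unsurprising. I would take both forward, fit IC50 values using the concentrations after mixing, and qualify them against an unmodified isolate on porcine cells alongside known positive and negative pig sera. Competition binding and an aminopeptidase N blocking assay would then show whether they recognize distinct sites and how they probably work.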